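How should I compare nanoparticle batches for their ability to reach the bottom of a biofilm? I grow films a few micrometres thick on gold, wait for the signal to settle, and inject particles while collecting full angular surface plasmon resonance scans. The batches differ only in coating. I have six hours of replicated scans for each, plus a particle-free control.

A quick ranking by resonance angle could label your best batch a failure. The plasmon senses only the bottom 300–400 nm, where biofilm loosening can lower the angle for roughly eight hours whether or not particles arrive.

Use the reflectivity at the dip minimum, R, which rises as particles scatter or absorb light near the gold. Fit each dip locally, without normalising away its depth. Calculate ΔR = R(t) − R(injection), subtract the control's change, and rank batches by the size and speed of a sustained rise beyond replicate variation. If you can repeat for 24–48 hours, a late angle rise above baseline supports accumulation. Avoid relying on the waveguide feature, which can be faint and vanish during exposure.

The evidence for this approach is narrow, so your timing may differ. Check particle depth by confocal imaging, because restructuring can also raise R, while small or plain silica particles may penetrate without visibly changing it.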